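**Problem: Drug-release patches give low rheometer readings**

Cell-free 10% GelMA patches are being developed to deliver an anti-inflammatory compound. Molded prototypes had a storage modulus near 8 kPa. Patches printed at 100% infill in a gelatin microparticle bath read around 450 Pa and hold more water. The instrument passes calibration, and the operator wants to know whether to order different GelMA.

**Likely cause:** The fabrication route can account for a gap this large. Bath particles are thought to enter the ink and melt out, making the patch porous even though the toolpath is completely filled. Dilution and weaker curing may contribute. Small corrections for added water and voids predict only a threefold drop, which makes ordinary prints look defective.

**Action:**

1. Divide the molded value by 15–20. Here that gives about 400–530 Pa, so the reading is plausible. This is a rough guide drawn from limited evidence.
2. Confirm it by casting and printing from one ink preparation. Remove the bath, measure both at identical temperature, strain and frequency, and repeat for about three batches.
3. Hold samples in the intended release medium for a day at 37 °C, then calculate wet mass over freeze-dried mass. Roughly twice the molded ratio is consistent with a modulus loss beyond tenfold.
4. Base the specification on printed samples, and recheck after any change of lot, supplier or bath.

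Buying different GelMA is unlikely to close the gap, since the route can matter more than source or degree of functionalization.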